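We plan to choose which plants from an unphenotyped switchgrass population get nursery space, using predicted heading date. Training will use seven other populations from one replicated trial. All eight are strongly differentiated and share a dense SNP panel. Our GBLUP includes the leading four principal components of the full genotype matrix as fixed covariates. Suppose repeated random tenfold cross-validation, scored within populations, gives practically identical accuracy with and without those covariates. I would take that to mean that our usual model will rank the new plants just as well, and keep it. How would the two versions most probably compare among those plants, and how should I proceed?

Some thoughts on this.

Why might the two versions tie in cross-validation? The covariates could be harmless. But I would expect a tie even if they transfer badly. Random folds leave members of every tested population in training. Both models then know the population means, and scoring within populations removes those means anyway. Neither model has had to extrapolate.

What changes for the eighth population? The relationship matrix already contains the leading components. Plain GBLUP shrinks their effects along with everything else. Making them fixed removes that shrinkage. Four slopes are then fitted largely to seven population means. Those slopes need not describe differences among plants in a new population.

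Would that merely shift every new plant by the same amount? If their component scores were nearly identical, yes, and the ranking would survive. But the components come from the full matrix, including these plants. A strongly differentiated eighth population may help define an axis along which its own members vary, while the training plants vary little. The slope on that axis would be poorly estimated. Applied without shrinkage, it could reorder the candidates with noise. Uneven ancestry within the population would make this worse.

Do dense markers or the shared trial rescue it? They reduce my concern about marker coverage and site effects. They do not supply the missing information about that slope. Both versions will probably lose accuracy in an unfamiliar population.

I therefore expect the version without fixed components to rank the new plants at least as well, and quite possibly clearly better. Published results on this are mixed, however. I am moderately confident of the direction and unsure of the size.

I would compare the two by leaving out each phenotyped population in turn, keeping its genotypes in the component calculation and scoring within it. Unless that test clearly favours the covariates, allocate nursery space using GBLUP without them.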